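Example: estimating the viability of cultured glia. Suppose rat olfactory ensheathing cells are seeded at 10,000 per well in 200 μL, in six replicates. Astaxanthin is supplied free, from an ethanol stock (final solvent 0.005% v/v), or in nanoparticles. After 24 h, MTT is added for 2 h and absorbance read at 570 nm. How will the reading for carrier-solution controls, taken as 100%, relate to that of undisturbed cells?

Your carrier controls differ from undisturbed cells in the solvent they receive and the handling needed to add it. Any effect of either would be hidden by setting those wells to 100%, so both deserve a quick estimate.

Ethanol at 0.005% v/v is about 0.9 mM. Effects on viability or MTT reduction over a day generally need tenths of a percent or more, tens to hundreds of times your level. This trace is also too small to matter osmotically, and some will evaporate during incubation.

Adding carrier could dilute the medium or dislodge cells, but that would take a substantial volume or rough pipetting. A small, gentle addition to attached glia, followed by 24 hours in the incubator, should leave no measurable trace. Both sets of wells then go through the same MTT incubation and readout.

You can expect the carrier-solution controls to read essentially the same as undisturbed cells, within normal well-to-well variation, so taking them as 100% is sound.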